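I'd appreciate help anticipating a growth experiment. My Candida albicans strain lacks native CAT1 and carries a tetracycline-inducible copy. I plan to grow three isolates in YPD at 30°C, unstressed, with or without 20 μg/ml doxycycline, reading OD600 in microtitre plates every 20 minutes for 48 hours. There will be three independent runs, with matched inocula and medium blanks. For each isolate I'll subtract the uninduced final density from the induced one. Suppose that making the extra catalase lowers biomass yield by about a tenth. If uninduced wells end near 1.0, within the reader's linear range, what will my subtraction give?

A tenth off a final density of 1.0 leaves 0.9, so the question is whether anything else differs enough between your wells to shift that.

The main candidate is doxycycline itself, since only the induced wells receive it. It can bind iron, and catalase needs haem, so it could add to the burden. To cancel or double your difference, though, it would have to change yield by about a tenth on its own. At 20 μg/ml it is within the range routinely used to regulate genes in C. albicans, and it generally has little effect on unstressed growth in rich medium. I would expect a small contribution here. It also absorbs very little at 600 nm, and blanks containing the drug will cover any colour that develops.

The other consideration is that your uninduced cells have little or no catalase, so induction might relieve a defect as well as impose a cost. That would matter under peroxide challenge, but catalase is largely dispensable in unstressed YPD at 30°C, where other peroxidases handle the normal load. There should be little growth defect to rescue.

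Your subtraction should therefore give about −0.1 OD600 for each isolate, with induced wells ending near 0.9 and some variation according to how strongly each isolate expresses the gene. Running the parent strain without the inducible copy, with and without doxycycline, would let you attribute that drop to catalase, and I would expect its difference to be close to zero.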